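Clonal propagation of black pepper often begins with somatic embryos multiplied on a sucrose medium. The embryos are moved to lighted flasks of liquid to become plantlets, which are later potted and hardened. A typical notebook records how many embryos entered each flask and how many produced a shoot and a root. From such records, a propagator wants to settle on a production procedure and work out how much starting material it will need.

An established plant has passed two stages. If E embryos give P plantlets and H hardened plants, conversion is c = P/E and survival is s = H/P. Overall yield is therefore Y = H/E = c × s.

Flask records supply only c. Carrying sucrose forward at 3% converts roughly four embryos in five, which seems adequate. However, embryos keep proliferating, and the plantlets are glassier and weakly rooted. Expect s near one half even with a charcoal rooting passage, making Y about 0.4. Glucose produces thick, branched taproots and can bring both terms close to one. Most of the gain lies in s, which the notebook omits. It follows that you should choose the sugar separately for each stage and judge it after hardening.

1. Multiply in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, since 3% glucose suppresses this stage.
2. For conversion, use full-strength, hormone-free liquid SH with 30 g/L glucose as its only sugar. Set the pH to 5.8 and autoclave for 15 minutes at 121°C.
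3. Add about 50 mg of torpedo to cotyledonary embryos to 50 mL in a 250 mL flask. Shake at about 25°C under 16-hour days, changing the medium after 15 days.
4. Near day 30, pot green, thick-rooted plantlets in a 1:1 mix of sand and potting soil. Send only poorly rooted ones to solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.
5. Harden under moistened clear bags for 15 days at about 25°C and 70% room humidity, with the same day length.

These expectations rest on two related varieties in one laboratory, and greenhouse survival may be lower. Measure your own Y using at least three flasks per sugar, noting taproot thickness, branching and glassiness. A target of T plants then requires T/Y embryos.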